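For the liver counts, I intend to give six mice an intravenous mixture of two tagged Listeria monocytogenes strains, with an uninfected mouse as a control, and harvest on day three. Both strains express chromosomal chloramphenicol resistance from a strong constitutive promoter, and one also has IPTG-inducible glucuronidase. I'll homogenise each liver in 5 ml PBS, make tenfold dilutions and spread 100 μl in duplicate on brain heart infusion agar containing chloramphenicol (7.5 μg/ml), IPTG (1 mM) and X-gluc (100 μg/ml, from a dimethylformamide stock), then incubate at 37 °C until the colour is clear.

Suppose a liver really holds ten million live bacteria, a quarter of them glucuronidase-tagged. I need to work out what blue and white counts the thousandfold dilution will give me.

Ten million bacteria in a nominal 5 ml is 2 × 10^6 per ml. Your thousandfold dilution contains 2,000 per ml, so 100 μl delivers 200 bacteria.

I did consider whether bacteria stressed by the host might fail to grow on this agar. It would take a loss of tens of percent to shift the count noticeably, and that is unlikely. Day-three Listeria are largely replicating, they already contain the resistance enzyme because it is constitutive, and 7.5 μg/ml is an ordinary selective dose. IPTG and X-gluc are well tolerated at these levels, and the dimethylformamide carried over from a typical stock is only a fraction of a percent.

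The liver's own glucuronidase could in principle blur the colours, but each plate receives only about 20 μg of tissue, spread over the whole surface. That won't mimic a blue colony. L. monocytogenes itself is glucuronidase-negative, so the other strain should stay white.

Expect about 50 blue and 150 white colonies per plate, with counting scatter of roughly ±7 and ±12, and none from the uninfected mouse. That assumes 5 ml of total homogenate. If the liver adds about 1 ml to your 5 ml of PBS, you'll see nearer 42 blue and 125 white, so use the actual volume when calculating the load. The blue fraction is a quarter either way.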